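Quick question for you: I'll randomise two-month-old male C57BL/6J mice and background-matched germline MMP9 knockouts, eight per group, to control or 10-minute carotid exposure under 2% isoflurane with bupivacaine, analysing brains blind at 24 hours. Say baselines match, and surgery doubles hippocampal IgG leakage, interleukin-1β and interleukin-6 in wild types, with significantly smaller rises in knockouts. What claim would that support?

Let's draw the four groups and compare the rise after surgery within each genotype. We have matching baselines, a doubling in wild types and a significantly smaller rise in knockouts. That is a genotype-by-surgery interaction, which is the comparison we need to ask whether MMP9 contributes to the response.

Now, these mice have never had MMP9, so could a change in the related gelatinase MMP2 explain the result? The usual concern is a compensatory increase. But MMP2 attacks overlapping barrier substrates, so more of it would tend to restore leakage and make us underestimate the role of MMP9. To create the protection on its own, MMP2 would most plausibly have to fall enough to account for much of the missing response. Nothing here suggests that, and the matching baselines argue against a grossly different barrier or resting inflammatory state. We can't exclude every developmental adaptation, but loss of MMP9 is much the simpler explanation.

We should also ask what the intervention includes. If our controls receive no anaesthetic, we are testing carotid exposure together with isoflurane and bupivacaine. Such a brief anaesthetic is unlikely to double all three readouts by itself, and both genotypes receive it, so this affects our wording without undermining the genotype comparison.

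We can therefore claim that MMP9 contributes to the hippocampal blood–brain barrier leakage and the rises in interleukin-1β and interleukin-6 seen 24 hours after surgery under isoflurane in young male mice, since deleting it attenuates all three. Any remaining rise in knockouts means that part of the response can proceed without it. The experiment leaves open which cells supply the MMP9 and whether leakage drives the cytokines or follows them, but it supports a causal contribution as designed.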